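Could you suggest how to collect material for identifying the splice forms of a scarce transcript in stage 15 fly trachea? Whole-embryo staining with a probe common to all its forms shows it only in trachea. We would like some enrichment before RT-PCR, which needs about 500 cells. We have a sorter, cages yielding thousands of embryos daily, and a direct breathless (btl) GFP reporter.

Most people would worry about yield, but thousands of embryos should comfortably supply 500 cells.

More interesting is that sorting would let one label stand for a tissue, and labels often reach cells that nobody catalogued. Supposedly salivary-gland-specific fly drivers can kill larvae when they switch on a death gene, probably because they also act in vital organs. Likewise, btl marks amnioserosa, lateral ectoderm and endoderm as well as trachea and midline. It enriches trachealess only about twofold, and even with a midline control it cannot give a tracheal expression profile.

To mislead you, though, those extra cells would have to supply the RNA you are reading, and your staining confines that to trachea. They will be in the tube, but the splice forms will be tracheal. Dissociate stage 15 embryos, sort on the btl reporter with an ordinary GFP gate, and sequence your RT-PCR products.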